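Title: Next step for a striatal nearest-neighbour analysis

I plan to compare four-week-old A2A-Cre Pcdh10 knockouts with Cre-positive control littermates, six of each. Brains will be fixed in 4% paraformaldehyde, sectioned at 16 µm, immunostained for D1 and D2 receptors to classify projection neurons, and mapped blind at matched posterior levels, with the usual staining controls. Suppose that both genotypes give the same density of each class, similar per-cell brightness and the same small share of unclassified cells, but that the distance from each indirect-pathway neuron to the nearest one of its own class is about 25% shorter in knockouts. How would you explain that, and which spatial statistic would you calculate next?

At equal density, a shorter nearest-neighbour distance means that the cells are arranged differently. Could the knockout instead have altered receptor expression, so that cells were misclassified? Losing or switching markers should change class densities, brightness or the unclassified share, and none has moved. Producing a 25% shortening through density alone would take roughly 80% more cells, while hidden switching would require balanced, spatially organised exchanges in both directions. Misclassification is therefore an implausible explanation.

The result indicates that indirect-pathway neurons are more clumped, or less evenly spaced, without Pcdh10. This fits a role for the protein in keeping like cells apart and the two classes intermingled. Nearest-neighbour distances describe only the shortest scale, so they cannot distinguish close pairs from larger patches.

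Next, calculate edge-corrected Ripley's K for indirect-pathway neurons, plotted as L(r) − r. Compare it with random shuffles of class labels over the observed projection-neuron positions, then compare genotypes with each animal as one replicate. This will show the strength and spatial scale of same-class clustering.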